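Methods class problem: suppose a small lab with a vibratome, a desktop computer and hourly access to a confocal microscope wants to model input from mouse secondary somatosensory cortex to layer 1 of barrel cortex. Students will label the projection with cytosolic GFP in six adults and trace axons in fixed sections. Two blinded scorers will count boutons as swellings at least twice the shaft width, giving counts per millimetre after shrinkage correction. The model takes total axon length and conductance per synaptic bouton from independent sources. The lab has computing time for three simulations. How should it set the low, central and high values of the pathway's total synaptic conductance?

Start with what your scorers will count: places where the GFP-filled axon looks at least twice as wide as its shaft. That measures local cytoplasmic volume, blurred by the microscope. A mitochondrion, a packet of transported cargo or fixation beading can produce such a swelling without a synapse, so it is tempting to treat the count as a ceiling and run the other two simulations below it.

However, a stretch with no scored swelling can still make synapses. Cortical axons form them at slight varicosities and on nearly uniform shafts. Thin axons are also at or below the confocal resolution limit, so blur widens the shaft proportionally more than the bouton, and a true twofold swelling can fail your criterion. The count therefore includes false boutons and omits real ones, though labs' results on how often are mixed, and nothing in the design tells you which error is larger.

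Blinding limits scorer bias, but both scorers will miss the same inconspicuous synapses. Likewise, six mice reveal variation between animals while sharing the same detection error, so their confidence interval would give too narrow a range. Shrinkage is already corrected, and boutons with several contacts need no extra factor if the borrowed conductance really is per bouton. Electron microscopy could calibrate the count, but it is beyond this lab's equipment.

Set the central value to mean bouton density times total axon length times conductance per synaptic bouton, stating that this assumes the two counting errors cancel. Run the low simulation at half that value and the high one at twice it. The factor of two is my judgement, so present it as a sensitivity range. The direction is better founded than the size: capping the high run at the observed count risks leaving the pathway's true strength above all three simulations.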